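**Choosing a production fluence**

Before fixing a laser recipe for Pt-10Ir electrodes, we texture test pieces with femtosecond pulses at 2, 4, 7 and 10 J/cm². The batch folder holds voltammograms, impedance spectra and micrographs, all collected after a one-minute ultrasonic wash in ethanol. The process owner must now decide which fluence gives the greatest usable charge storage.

Most people would pick the highest point on the existing curve. However, that curve includes a washing penalty that varies with fluence. Around 10 J/cm², the wash can detach 5–10 µm structures from pillars that still appear sound, so the ranking could be wrong.

1. Remake the series using CO₂-snow cleaning. It stabilizes surfaces comparably and generally spares more performance, though pieces up to 2–4 µm still go.
2. Spray after texturing each segment, at about 30° to the stage. At high fluence, also try spraying during lasing, measuring transmitted energy because the jet costs roughly a sixth.
3. Find the lightest spray that clears nanoparticles by imaging fixed sites beforehand and afterward, since final images alone conceal losses. Simultaneous spraying needs separate comparison pieces.
4. Cycle at least three pieces per condition 45 times in phosphate-buffered saline (−0.6 to 0.8 V versus Ag/AgCl, 50 mV/s). Include uncleaned controls to show what instability looks like in micrographs.
5. Select the stable condition with the greatest single-cycle ∫|I|dt per geometric area, because storage on loose particles will not last. Implanted durability needs separate testing.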